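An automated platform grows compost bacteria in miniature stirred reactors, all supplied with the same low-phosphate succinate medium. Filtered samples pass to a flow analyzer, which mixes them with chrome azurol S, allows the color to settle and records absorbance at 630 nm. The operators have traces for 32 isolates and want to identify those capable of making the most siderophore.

Most people would first sort the isolates by loss of blue color. Consider, though, where that signal comes from.

Within the linear range, the response R = (blank − sample)/blank follows siderophore concentration. That concentration is T(strain, medium), since the medium affects both growth and secretion. If changing substrate scaled every strain equally, one medium would preserve their order. It does not: succinate can nearly silence one organism, while glucose silences another. Capacity must therefore be estimated as the largest T across several media.

Give each isolate separate glucose and succinate reactors without added iron, and a third substrate if space permits. Sample on days 3, 5 and 9, since peaks come at different times.

Phosphate enters twice, supporting production but disturbing detection. Dilution after growth separates these effects. If full phosphate improves yield in a few isolates, retain it and dilute samples and blank fivefold with water. Then T = 5 × the concentration read from desferrioxamine B standards in equally diluted medium. Rank by maximum T, counting near values as ties.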